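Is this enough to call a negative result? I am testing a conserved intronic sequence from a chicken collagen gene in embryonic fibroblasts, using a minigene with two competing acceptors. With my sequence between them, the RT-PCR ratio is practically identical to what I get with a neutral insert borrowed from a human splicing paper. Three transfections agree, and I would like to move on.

Not yet, because both inserts could be suppressing the intron-proximal acceptor. "Neutral" may only mean free of exonic enhancers and silencers, which leaves room for intronic regulators. Search your control and its junctions for conserved intronic motifs too. Then retest against six to nine unrelated, screened inserts of equal length, since even motif-free ones sometimes act. Average their distal / (distal + proximal) values, excluding and disclosing any with both a motif and its predicted shift. Human findings may not transfer to chicken, so your sequence stays unresolved until that comparison.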